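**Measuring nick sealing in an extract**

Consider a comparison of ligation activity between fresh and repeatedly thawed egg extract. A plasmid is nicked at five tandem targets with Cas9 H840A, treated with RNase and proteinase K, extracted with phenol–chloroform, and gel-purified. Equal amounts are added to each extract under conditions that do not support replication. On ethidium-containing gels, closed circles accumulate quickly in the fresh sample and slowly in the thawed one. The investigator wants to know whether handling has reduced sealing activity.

Tandem Cas9 targets call for caution when the nickase accompanies the plasmid into a replication reaction. In that setting, an array can collapse forks efficiently while suppressing the repair synthesis that should follow. Obstruction by bound enzyme is the likely, though unconfirmed, reason.

Here the Cas9 was digested and extracted before the DNA met either sample. No nickase remains to cover the sites, and both extracts receive the same naked substrate. The ordinary interpretation therefore applies: slower closure indicates less nick-sealing activity.

To quantify the difference, take closely spaced early samples and stop them in SDS and EDTA. Deproteinize them and resolve closed from nicked circles, with untreated substrate marking time zero. Calculate the closed fraction as closed/(closed + nicked), using standards to correct for unequal staining of the two forms. Then compare the times needed to close half the input, at equal extract protein concentrations and across independent preparations.

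A circle closes only when its last nick is sealed, so report the result as plasmid closure time and avoid presenting it as a rate per nick.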